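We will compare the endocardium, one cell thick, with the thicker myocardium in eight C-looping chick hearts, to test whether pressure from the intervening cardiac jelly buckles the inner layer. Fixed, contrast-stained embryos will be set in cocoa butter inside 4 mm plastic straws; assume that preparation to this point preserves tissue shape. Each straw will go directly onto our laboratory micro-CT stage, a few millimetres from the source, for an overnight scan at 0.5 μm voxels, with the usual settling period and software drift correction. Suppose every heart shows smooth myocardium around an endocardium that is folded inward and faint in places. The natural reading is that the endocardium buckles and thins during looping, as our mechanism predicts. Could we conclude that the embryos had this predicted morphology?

The scan records X-ray attenuation, reconstructed on the assumption that the specimen holds one shape all night. A faint layer could be thin, but it could also be weakly stained or smeared by movement. Voxel size alone is not a strong objection, since a cell layer a few micrometres thick spans several voxels. Preparation is stipulated to preserve shape, which leaves what happens on the stage.

There the specimen sits for hours a few millimetres from a source that gives off heat. Cocoa butter softens in the upper twenties Celsius and melts by the mid-thirties, or lower if it was set quickly. No cooling or specimen temperature is stated, so a rise of several degrees could weaken the support. The butter could then reset afterwards and look undisturbed.

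Settling and drift correction address displacement of the whole specimen. They cannot undo one layer moving relative to another, and settling near a warm source could even allow deformation before the first projection.

Would such damage spare the myocardium? It plausibly would. The thicker wall is much stiffer in bending, whereas a single cell layer beside soft jelly could sag or fold as its support shifts. Movement during acquisition would also make it faint in places. Smooth myocardium is therefore no internal control, and eight hearts scanned alike could share one artifact that closely mimics the prediction.

Softening has not been demonstrated, but nothing in the plan excludes it, so these images would not establish that the embryos had this morphology. I would ask that the straws be held well below softening, verified with a probe in a dummy straw over a full run, and that each overnight scan be bracketed by quick scans able to resolve the folds. Folds present from the outset and unchanged afterwards could then be attributed to the embryo, although faintness alone would still not demonstrate thinning.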